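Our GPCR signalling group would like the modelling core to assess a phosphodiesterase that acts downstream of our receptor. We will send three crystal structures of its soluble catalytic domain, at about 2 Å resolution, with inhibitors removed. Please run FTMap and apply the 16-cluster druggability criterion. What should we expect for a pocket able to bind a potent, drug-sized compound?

Before applying a fixed criterion, we check that the target resembles those it was built on, because real sites of another kind can fall below it. This matters for your receptor. Allosteric pockets within a GPCR's helices or on its intracellular side can bind potent ligands with only 7 to 13 clusters, probably in part because other sites compete for probes. For those we use the top three ranks from FTMap and FTSite.

The structures you are sending, however, are of a soluble enzyme, which is the kind of protein for which the criterion was established. Expect a conventionally druggable pocket to have a main hot spot of at least 16 clusters, usually with other hot spots close by. We will map all three structures and apply the threshold as requested.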